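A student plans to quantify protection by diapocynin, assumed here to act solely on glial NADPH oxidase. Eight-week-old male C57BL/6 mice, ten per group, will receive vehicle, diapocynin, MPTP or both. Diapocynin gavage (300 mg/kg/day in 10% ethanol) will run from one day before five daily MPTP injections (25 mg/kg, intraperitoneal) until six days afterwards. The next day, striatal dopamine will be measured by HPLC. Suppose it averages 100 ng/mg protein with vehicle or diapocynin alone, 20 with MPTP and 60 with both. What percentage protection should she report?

Diapocynin is given before and during MPTP dosing, which matters because MPTP must be converted to MPP+ by monoamine oxidase B, mainly in astrocytes. A drug that inhibited this step would preserve dopamine by weakening the insult, and could be mistaken for one that protects neurons from the ensuing damage.

For that to explain these results, diapocynin would have to reduce MPP+ formation. Here it is taken to act solely on glial NADPH oxidase, a separate enzyme that produces superoxide during the inflammatory response. Monoamine oxidase B uses its own flavin cofactor and oxygen, and does not need NADPH oxidase to work. Under the stated assumption, both MPTP groups receive the same insult, so the comparison stands. Diapocynin alone also leaves dopamine at 100 ng/mg, so there is no baseline shift to subtract, and sampling a week after the last injection reflects lasting depletion rather than the acute disturbance of dopamine stores.

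Protection is the share of the MPTP-induced loss that treatment prevents. MPTP alone lowers dopamine from 100 to 20 ng/mg protein, a loss of 80. With diapocynin it falls to 60, so 40 of those 80 units are preserved. The calculation is (60 − 20)/(100 − 20) × 100.

She should report 50% protection against striatal dopamine depletion, with dopamine maintained at 60% of control compared with 20% after MPTP alone.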